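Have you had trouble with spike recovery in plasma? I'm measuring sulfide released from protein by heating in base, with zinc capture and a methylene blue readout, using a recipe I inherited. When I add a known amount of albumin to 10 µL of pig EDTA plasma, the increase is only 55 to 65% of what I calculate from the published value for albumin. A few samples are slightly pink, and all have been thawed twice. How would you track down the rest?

I'd suspect the calculated target first. Alkali releases only part of albumin's sulfur, and the yield depends on base strength, temperature and time, so a published value may not apply to your recipe.

1. Run the same albumin spike in buffer and plasma, each with an unspiked control. If both give 55 to 65%, plasma isn't the problem, and your measured buffer yield should be the reference. Check the stock too: bovine albumin at 1 mg/mL reads about 0.67 at 280 nm over 1 cm. If your recipe includes ascorbate, compare with and without it, since release needs no reductant and ascorbate can lower the yield in hot NaOH.
2. If only plasma is low, repeat with 1, 2.5 and 5 µL. Your 10 µL already contains roughly 0.7 mg protein, so adding the spike could push the assay beyond its linear range. If recovery improves, use less plasma.
3. If it stays low, add sulfide standard to the zinc-containing sample before heating or just before development. Losing only the early spike implicates capture or washing, so make sure about 40 mM zinc is present before heating and try gentler washes. Losing both indicates color interference, so add a wash. Recovering both suggests incomplete release, so heat longer (45 minutes at 95 °C is usually enough).

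Your plasma contributes only about 50 nmol EDTA, which is negligible against micromoles of zinc. Slight hemolysis and two thaws are unlikely to explain such a consistent shortfall. If a plasma effect persists, calibrate by standard addition within the linear range.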